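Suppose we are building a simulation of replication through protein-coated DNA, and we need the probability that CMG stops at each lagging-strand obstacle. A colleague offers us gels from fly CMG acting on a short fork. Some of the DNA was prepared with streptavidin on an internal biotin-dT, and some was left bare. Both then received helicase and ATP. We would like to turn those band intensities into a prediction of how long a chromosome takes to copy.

It is tempting to divide one yield by the other and call that the bypass probability. But every product molecule required two events: the helicase got on, and the helicase got through. A protein already sitting on a short fork can cost you about half the product, probably at the first event. Your simulation would charge that loading penalty again at every obstacle along the chromosome.

So we ask for new gels. Our colleague should let CMG load on naked forks in ATPγS, attach the obstacle afterward, and only then supply ATP with free biotin. Beside that go an obstacle-first reaction and an obstacle-free one. If only the obstacle-first yield drops, that drop does not belong in our stopping probability.

The obstacle must also stay put. Streptavidin slips off ordinary biotin-dT in a duplex, even though it holds on single strands. We therefore request traptavidin, with retention checked on the duplex in free biotin without helicase.

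Finally, since we are predicting time, we need single-turnover time courses. An endpoint can conceal a pause lasting minutes.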